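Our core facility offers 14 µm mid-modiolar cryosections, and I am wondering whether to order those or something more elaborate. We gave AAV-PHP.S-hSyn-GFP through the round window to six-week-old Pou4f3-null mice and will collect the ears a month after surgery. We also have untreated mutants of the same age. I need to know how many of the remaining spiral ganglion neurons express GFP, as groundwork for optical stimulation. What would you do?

Order the standard cryosections and count neurons in Rosenthal's canal. They suit both your question and your animals.

More elaborate preparation is needed when inner hair cells are present. The hSyn promoter does not reliably exclude them with this capsid, and in gerbils injected as pups most can be labelled. Thin sections catch so few that one instead cuts slices of about 220 µm perpendicular to the modiolus to view the row. Pou4f3-null mice, however, lose their hair cells early in development. By your injection age there was no row left to transduce.

The usual workflow will do:

1. Fix treated and untreated cochleae identically in formaldehyde, and decalcify in EDTA until the bone is soft.
2. Cryoprotect in sucrose, embed, and cut through the modiolar axis. Choose several sections per ear at regular intervals, far enough apart to avoid counting a cell twice.
3. Block, stain for GFP and a neuronal marker such as parvalbumin, and add secondaries and a nuclear stain.
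4. Image the basal, middle and apical ganglion with constant settings. Establish the GFP cutoff on untreated tissue.
5. With the samples coded, count neurons that show a nucleus, note which are green, and divide both counts by the canal's cross-sectional area.
6. Divide green density by total density to obtain transduction among survivors. Divide total density and green density separately by untreated density to obtain survival and yield. Treat each mouse as one replicate.

Your age-matched mutants are the right reference, because this strain loses ganglion neurons even without surgery. Wild-type controls would mix that degeneration with any injection damage, and the opposite ear may have received some vector. Report the densities alongside the percentage, since a mostly green ganglion can still contain few neurons to stimulate.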